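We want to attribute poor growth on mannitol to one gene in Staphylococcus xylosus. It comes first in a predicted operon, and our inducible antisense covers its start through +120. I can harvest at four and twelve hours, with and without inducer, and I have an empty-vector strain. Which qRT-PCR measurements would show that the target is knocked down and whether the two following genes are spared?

Build the experiment around a product that crosses +120. Place one primer near +25, well within the antisense footprint, and the other near +200, entirely past it. With both inside, antisense and plasmid would mask the decline. With both past it, you might measure a surviving fragment and overlook real knockdown.

Then add a product near +300 to +390 and one per following gene. Track the antisense by pairing an insert primer with one in transcribed vector sequence.

Take both harvests, since suppression can weaken, and use DNase treatment followed by random priming. Tabulate 2^(−ΔΔCt) product by product, where ΔΔCt is the reference-corrected Ct of induced cells minus that of uninduced cells.

Loss of just the crossing product supports a local effect. If the following genes drop too, they might explain some of the growth defect. Reports conflict on how often loss stays local, so this comparison is your own test.

Finally, require the crossing pair to be negative on chromosome-free plasmid and unresponsive to inducer in the empty-vector strain.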